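In a cool slice of spinal cord half a millimetre thick, the drug ZD7288 can take ninety minutes to block its target current, probably partly because it seeps inward slowly. Timings taken from thinner, warmer slices make susceptible neurons appear resistant. A borrowed timetable can thus erase a real but sluggish response.

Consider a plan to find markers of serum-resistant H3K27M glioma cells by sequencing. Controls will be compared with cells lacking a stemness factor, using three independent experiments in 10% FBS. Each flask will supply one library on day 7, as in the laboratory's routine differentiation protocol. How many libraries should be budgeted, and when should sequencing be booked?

The routine week corresponds to the thin-slice exposure, and resistant cells to the deep neurons that have yet to respond. At day 7 both genotypes are losing their spheres, and control regrowth is still weeks away. Sequencing then would largely miss the population being sought.

Carry the cultures through the die-off, count returning spheres at weeks four to five, and book sequencing after a week-ten harvest. Unlike the slice experiment, this one also requires dividing the sample, because adherent controls can silence the factor and resemble knockouts. Budget nine libraries, three each from control spheres, adherent controls and adherent knockouts, with three more in reserve should the knockouts form spheres.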